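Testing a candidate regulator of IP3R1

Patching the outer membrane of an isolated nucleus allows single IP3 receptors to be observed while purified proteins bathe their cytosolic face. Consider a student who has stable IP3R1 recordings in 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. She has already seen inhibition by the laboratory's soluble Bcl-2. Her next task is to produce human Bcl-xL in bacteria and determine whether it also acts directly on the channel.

Begin with full-length Bcl-xL, residues 1–233, and establish that it is both intact and active before recording. Deleting the hydrophobic tail simplifies purification but can abolish channel inhibition. Purified Bcl-2 tolerates that deletion, yet such tolerance need not extend to a relative, even one that binds the same receptor regions.

Verify the tail by intact mass or isoelectric focusing, because bacterial proteolysis can shorten it without an obvious shift on SDS-PAGE. Next, add 8–500 nM protein to dye-loaded liposomes with 100 nM Bax and 20 nM Bim, and divide release by that obtained without Bcl-xL. A good preparation inhibits in the tens of nanomolar. Folding measurements cannot replace this test, since anchorless protein can be helical and more heat-stable while needing micromolar concentrations to restrain Bax.

Finally, record at submaximal IP3 with 0.1, 0.3 and 1 µM protein, alongside vehicle, anchorless Bcl-xL and purified anchorless Bcl-2. Support for the anchor requirement is still slender and its mechanism is unknown, so this comparison should be made in each new system.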